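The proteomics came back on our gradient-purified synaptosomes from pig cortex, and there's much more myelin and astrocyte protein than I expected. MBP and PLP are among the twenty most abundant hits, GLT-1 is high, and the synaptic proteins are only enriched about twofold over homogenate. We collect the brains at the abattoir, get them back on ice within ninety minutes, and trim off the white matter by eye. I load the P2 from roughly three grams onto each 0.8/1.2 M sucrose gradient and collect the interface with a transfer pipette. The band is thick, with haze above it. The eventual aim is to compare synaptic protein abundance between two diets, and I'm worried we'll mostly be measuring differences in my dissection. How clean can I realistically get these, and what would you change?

You can remove much of the myelin, but astrocyte protein will remain. Gradient preparations are often only around half synaptosomes, and two- to fourfold enrichment is respectable because cortex is already rich in synapses. GLT-1 persists because astrocyte membranes copurify and some is in terminals. Your thick band and haze suggest overloading and myelin carryover.

I would make these changes, in order:

1. Load less. Start with P2 from 0.5 to 1 g per roughly 35 mL gradient, fully resuspended in 0.32 M sucrose, and spin at about 80,000 g for two hours in a swinging bucket.
2. Collect more narrowly. Aspirate the myelin at the 0.32/0.8 M boundary and the haze first, then take the synaptosome band with a fresh pipette or by side puncture.
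3. Standardize the dissection. Shave the outer 1.5 to 2 mm from the same gyrus on chilled slabs, since white matter extends into every fold.
4. Wash the P2 once or twice in 0.32 M sucrose at about 12,000 g for 15 minutes to reduce light membranes.
5. If myelin stays high, try a 3/10/15/23% Percoll gradient and collect the 15/23% interface, adding the 10/15% material if you need yield.

Test this by splitting one homogenate between your current and reduced loads, then blotting equal protein for MBP, GLT-1, synaptophysin and PSD-95. Judge success by the ratio of myelin to synaptic markers, as MBP and PLP may still rank highly in a good preparation. Ninety minutes on ice is workable if consistent.

For the diet study, reproducibility matters more than maximum purity. Dissect blind, balance diets across collection days and spins, and prepare three adjacent pieces from one brain to measure your dissection and preparation variability. Keep homogenate from every animal to help distinguish tissue changes from recovery differences. Finally, check that diet effects survive adjustment for a myelin marker score, reporting both analyses because diet could itself affect myelin.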